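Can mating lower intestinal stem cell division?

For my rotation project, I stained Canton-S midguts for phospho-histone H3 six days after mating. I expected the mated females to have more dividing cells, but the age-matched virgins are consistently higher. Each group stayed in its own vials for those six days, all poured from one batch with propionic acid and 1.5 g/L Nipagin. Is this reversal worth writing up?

Best answer: First rule out stressed virgins. Their food can acquire a microbial film even when mated vials from that batch stay clean, possibly because larvae disturb the surface. Microbial stress can raise mitoses severalfold, enough to reverse your comparison.

Set up virgins exactly as before and watch daily for a sticky sheen. If it forms, give both groups about 3 g/L Nipagin, match the solvent, and transfer every one or two days, faster if needed. That dose is a rule of thumb and can affect gut microbes, so check that it clears the film without harming survival or laying. Log surfaces at transfer, decide beforehand to reject slimy vials, and report rejections per group.

Run your original conditions alongside, treating vials as replicates. Add lineage tracing if possible, since resting virgins should make few enterocytes in a week. If virgin counts fall below mated counts, the reversal probably came from husbandry. If both are low, check mating success, timing and a responsive strain. Even a null needs clean controls and a confidence interval excluding a meaningful effect.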